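At the first position of a messenger RNA's poly(A) tail, uridine can seem as common as adenosine when the library is made by ligation and PCR. Other methods show little such enrichment, for reasons unknown. Deeper sequencing cannot settle the disagreement, because every read comes through the same preparation. In general, abundant observations from one process cannot reveal what depends on that process.

**Worked case.**

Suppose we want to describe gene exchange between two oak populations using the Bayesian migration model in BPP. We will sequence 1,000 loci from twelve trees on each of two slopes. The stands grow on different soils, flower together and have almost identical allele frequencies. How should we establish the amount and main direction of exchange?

A sampler's draws all follow from one start, and where the data barely distinguish rival explanations, it may linger on just one. The chain here is the library, and its draws are the reads. Either slope could emerge as the donor with undeserved precision.

The related program G-PhoCS has this difficulty above roughly one effective migrant per generation (Nm). Reruns can alter the rate and reverse the direction, probably because the populations approach random mating. For BPP this is a suspicion to test.

Launch at least three chains with different seeds and compare their Nm values separately. Then simulate the oaks' population sizes, divergence time and sampling, with one-way and symmetric migration from Nm = 0.01 to 10. Replicate analyses should recover true directions without inventing asymmetry. If estimates exceed about 1, report high gene flow with direction unresolved until both tests are passed.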